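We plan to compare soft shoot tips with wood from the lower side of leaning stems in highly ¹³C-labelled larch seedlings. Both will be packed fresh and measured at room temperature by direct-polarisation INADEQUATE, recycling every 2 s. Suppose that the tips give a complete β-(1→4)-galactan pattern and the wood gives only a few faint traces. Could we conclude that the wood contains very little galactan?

You would be inferring amount from a measurement that also depends on movement. With a filter of that kind, something abundant but held fast can look just like something scarce.

Your tips are rich in primary walls, where galactan moves freely. The lower side of a leaning stem is likely to be compression wood. In young pine, that tissue has plenty of galactan, but it is too restrained and disordered for INADEQUATE to resolve well, even when fresh. Larch may be similar, in which case you'd be calling a galactan-rich tissue poor.

To find out, compare 1D cross-polarisation (CP) spectra with direct-polarisation spectra at 2 s and 20 s. If sharp galactan lines are favoured at 2 s, your method is suitable. If the sugar region remains broad, switch to CP proton-driven spin diffusion with 30 ms mixing, on both compression and opposite wood. Subtract the opposite-wood slices at 78.5 ppm (4-linked galactose C4) and 69.5 ppm (terminal C4), varying the scale around a match to cellulose at 89 ppm. Extra galactan should leave a full, stable galactose pattern. Use that for identification, and get the amount from sugar analysis, because opposite wood contains some galactan too.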